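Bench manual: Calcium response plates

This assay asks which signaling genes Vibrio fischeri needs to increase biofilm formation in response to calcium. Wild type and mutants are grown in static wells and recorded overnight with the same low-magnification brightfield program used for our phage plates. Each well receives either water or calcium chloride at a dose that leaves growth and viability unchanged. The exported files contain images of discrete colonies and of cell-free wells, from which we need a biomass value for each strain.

Dark objects can include large matrix-independent aggregates when phage lyses much of a culture, which is why infected plates need calibration against a matrix-null strain. These cells receive only a harmless calcium dose, so standard scoring applies.

1. Invert and background-correct the images, so that signal tracks colony density.
2. Apply one threshold set against cell-free wells, so that all strains are treated equally.
3. Total the masked intensity without an upper size limit, because there are no lysis-driven aggregates to remove and large colonies belong in the result.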